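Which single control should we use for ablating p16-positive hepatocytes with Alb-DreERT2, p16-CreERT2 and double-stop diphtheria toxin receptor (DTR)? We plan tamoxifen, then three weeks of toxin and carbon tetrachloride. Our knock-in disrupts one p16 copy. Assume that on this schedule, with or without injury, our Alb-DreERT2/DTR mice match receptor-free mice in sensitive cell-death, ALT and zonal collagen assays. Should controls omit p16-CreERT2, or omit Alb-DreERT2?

Best answer: You have a whole lineage held back by one block, and inhibited things often keep some activity. Fibroblasts with p53 suppressed by large T, for instance, still respond to severe DNA damage, probably through residual p53.

In these ablations, the worry is that the last stop lets through enough DTR for toxin to cause fibrosis, which ordinarily favours keeping the broad driver in controls. But that requires a leak with consequences. Your Alb-DreERT2/DTR mice behave like animals with no receptor under the very dosing you intend, so your construct is functionally tight.

Omit Alb-DreERT2, then. Use p16-CreERT2/DTR littermates, which match the disrupted p16 copy and Cre activity, and give both groups the same tamoxifen, toxin and injury.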